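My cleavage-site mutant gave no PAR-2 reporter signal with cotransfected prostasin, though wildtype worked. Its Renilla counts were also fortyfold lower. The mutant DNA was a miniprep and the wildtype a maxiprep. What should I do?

Suspect the miniprep first. Fortyfold lower Renilla suggests failed transfection or toxicity from endotoxin, salt or misjudged DNA concentration, so you cannot interpret the mutant yet.

Prepare both plasmids with the same endotoxin-free kit, check them on a gel, and repeat with equal DNA and one reporter master mix. Blot for matriptase too. For a quick diagnosis, mix the old miniprep with wildtype, keeping total DNA constant. If Renilla collapses, that prep is inhibitory. If fresh DNA also gives low counts, sequence the whole plasmid and titrate it down.

Once Renilla and expression match, the mutant may well signal, because uncleaved matriptase can drive this readout when coexpressed with active, membrane-anchored prostasin. If it stays flat, check that uncleavable R614Q signals on the same plate before calling yours inactive.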